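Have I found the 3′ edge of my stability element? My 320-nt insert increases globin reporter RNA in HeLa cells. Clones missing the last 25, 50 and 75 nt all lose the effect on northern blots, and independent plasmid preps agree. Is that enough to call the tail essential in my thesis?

Blots like yours arise when cuts remove required sequence, but can also arise when they leave a fragment of an optional hairpin that interferes with the core. All three clones could share that fragment, so you cannot say yet.

Model the folding and make several cuts 5–10 nt apart just beyond the entire terminal structure. Report the shortest reliably active clone as your edge, even if longer clones are dead. Nobody knows how common such rescue is. If deeper deletions, including the next whole domain, all fail, your original edge stands.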